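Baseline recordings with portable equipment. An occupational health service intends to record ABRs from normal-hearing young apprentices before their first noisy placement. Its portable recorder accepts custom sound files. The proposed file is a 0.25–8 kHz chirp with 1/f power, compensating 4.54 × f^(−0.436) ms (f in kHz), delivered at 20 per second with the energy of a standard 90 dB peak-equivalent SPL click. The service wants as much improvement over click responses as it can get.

The 1/f weighting, at this intensity, works against the service's aim on any recorder. A chirp might seem only to retime the cochlea's responses, but a pink one also diminishes the basal contribution, by up to a third relative to its matched click. Powerful low frequencies probably excite the base at a different moment from its own high frequencies. A white chirp spares the base and achieves the same apical increase of about 40%, so it enhances wave V considerably more. The service should load a white chirp, keep the other settings, and judge it against an equal-energy white click.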